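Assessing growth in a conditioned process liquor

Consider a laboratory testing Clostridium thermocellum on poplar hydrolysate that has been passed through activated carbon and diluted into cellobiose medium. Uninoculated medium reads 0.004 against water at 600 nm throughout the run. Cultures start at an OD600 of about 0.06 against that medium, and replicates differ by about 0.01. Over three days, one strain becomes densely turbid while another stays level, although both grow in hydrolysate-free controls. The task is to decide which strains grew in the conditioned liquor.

The usual blank subtraction is adequate here. Subtract the uninoculated reading at each time, compare the result with the value at inoculation, and score growth when the increase exceeds replicate variation.

This procedure can fail in strongly colored media. Poplar hydrolysate can be lightened by wild-type and tolerant C. thermocellum alike, sometimes so much that cultures give negative readings against a co-incubated blank. Where there is substantial color to lose, a level curve may conceal modest growth. Declaring growth absent then requires subtracting the culture's own supernatant or measuring biomass another way.

The error, however, can never be larger than the absorbance of the medium itself. In this example that ceiling is 0.004, which is less than the 0.01 spread among replicates. Even complete loss of color could not hide a meaningful increase in turbidity, so additional supernatant readings are unnecessary.

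The first strain is therefore scored as growing and the second as showing no detectable growth in three days. The duration belongs in the result because an inhibited strain may begin growing later.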